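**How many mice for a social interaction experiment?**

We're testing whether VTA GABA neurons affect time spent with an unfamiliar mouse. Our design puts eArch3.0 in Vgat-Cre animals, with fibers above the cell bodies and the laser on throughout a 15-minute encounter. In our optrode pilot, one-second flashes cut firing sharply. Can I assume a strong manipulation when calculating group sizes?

**Best answer:** Your flashes lasted one second, but your encounter lasts fifteen minutes. In these cells, eArch3.0 suppression can fade inside the first minute, and extra mice won't repair that. Switch to eNpHR3.0 at roughly 10 mW, which can hold for thirty minutes.

Support for this is thin and varies between labs, so run a full-length pilot before sizing groups. Express firing as a percentage of laser-off firing during comparable encounters, binning by seconds initially and by minutes after the first. Assume a sustained manipulation only if late suppression matches early suppression.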